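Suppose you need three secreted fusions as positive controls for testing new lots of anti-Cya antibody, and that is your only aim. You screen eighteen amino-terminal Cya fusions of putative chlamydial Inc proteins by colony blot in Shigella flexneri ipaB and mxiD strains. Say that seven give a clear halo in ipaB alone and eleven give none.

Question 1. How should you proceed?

Take three of the seven as your controls. A halo confined to ipaB is enough to show a secretion signal.

Question 2. When would the other eleven need more work?

They would need liquid testing in both strains before anyone called them negative, since most such Inc fusions without halos are secreted in broth.

Question 3. Does that apply here?

No. You only need a few dependable positives and are concluding nothing about the rest. Freeze the three you chose and start testing the antibody.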